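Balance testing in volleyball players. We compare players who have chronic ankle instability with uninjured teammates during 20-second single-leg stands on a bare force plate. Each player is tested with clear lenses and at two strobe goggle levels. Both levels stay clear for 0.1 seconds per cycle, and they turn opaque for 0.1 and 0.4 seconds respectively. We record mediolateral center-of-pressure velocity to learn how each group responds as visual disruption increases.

1. Calculate occlusion as opaque / (clear + opaque) and frequency as 1 / (clear + opaque). Our levels give 50% at 5 Hz and 80% at 2 Hz. Treat them as categories, because the higher level hides more but flickers more slowly and need not be harder.
2. Record predictions first, so that a plateau is not mistaken for faulty equipment. Expect healthy players' velocity to rise by roughly half at both levels. Injured players may sway most, and differ most from teammates, at 5 Hz, although evidence for that reversal is thin.
3. Counterbalance the order and log failed attempts, since practice and fatigue can imitate a setting effect.
4. Calculate 100 × (condition − baseline) / baseline and test the group-by-setting interaction two-sided. Pooling first could conceal a difference confined to one setting.
5. Inspect each group's raw velocities before labeling either level harder, because the groups may rank them differently.
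6. If you need graded difficulty, pilot several levels alongside eyes-open and eyes-closed stands, since the dial cannot establish their order.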